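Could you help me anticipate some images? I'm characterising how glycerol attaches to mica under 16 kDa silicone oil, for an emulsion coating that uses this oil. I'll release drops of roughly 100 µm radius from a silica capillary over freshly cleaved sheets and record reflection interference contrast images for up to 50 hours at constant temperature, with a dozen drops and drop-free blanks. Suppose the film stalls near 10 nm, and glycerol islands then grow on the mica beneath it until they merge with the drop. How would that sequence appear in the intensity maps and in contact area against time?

You should see a dark central patch surrounded by Newton's rings, which stops changing as the film stalls. Slightly darker spots should then appear, grow and join, followed by an expanding dark region once they connect with the drop. True contact area should stay near zero through a long lag, then rise steeply, possibly in steps, and level off.

The contrast follows from the refractive indices, roughly 1.59 for mica, 1.40 for oil and 1.47 for glycerol. Reflections from the two faces of the oil film have opposite signs, so intensity approaches a minimum as the film vanishes. In green light, a 10 nm film is only roughly 10% brighter than direct contact, and stray reflections reduce that difference. Islands replacing the oil will therefore be faint, and are best seen by subtracting an early plateau frame.

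The apparent contact patch will be small. With an interfacial tension of roughly 25 mN/m, the drop's buoyant weight flattens a region only about 3 µm in radius, so the smallest islands will show as unresolved dimming. That apparent area should hold steady during the stall, even while island coverage increases.

Merging is the clearest event, because capillary forces then drive the contact line outwards and shift the rings. Pinning may make its outline irregular. Lag times will vary among your dozen drops, so plot them individually, since averaging would blur the jumps. The blanks should lack this localised sequence.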